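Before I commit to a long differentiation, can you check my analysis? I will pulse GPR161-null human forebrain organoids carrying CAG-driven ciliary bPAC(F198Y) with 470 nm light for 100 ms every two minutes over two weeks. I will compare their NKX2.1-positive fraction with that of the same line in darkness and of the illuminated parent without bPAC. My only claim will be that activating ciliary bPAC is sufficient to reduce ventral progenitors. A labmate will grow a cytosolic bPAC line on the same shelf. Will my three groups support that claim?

Yes, those groups support it, and you can analyse them in the usual way.

Trouble arises in this system when someone uses a strongly expressed, chronically illuminated cytosolic cyclase as a negative control. Cytosolic bPAC also reduces ventral progenitors in GPR161-null forebrain organoids, so that comparison can mask a ciliary effect. It also matters when someone takes ciliary rescue to mean that the cAMP has to come from cilia. You are claiming only sufficiency, and neither of your references is the cytosolic line.

Here is how I would carry it out.

1. Start the ciliary line and the parent together, with the same medium and feeding schedule.
2. Assign the ciliary organoids to light or darkness before the pulses begin, and keep the dark group shielded from the LEDs.
3. Give the illuminated ciliary group and the parent the same pulses for the full two weeks.
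4. Fix and stain all three groups together. Count NKX2.1-positive cells as a fraction of the total, using the same criteria throughout.
5. Subtract the illuminated ciliary fraction from the dark ciliary fraction. This measures the response to switching on the enzyme, over and above the low activity that F198Y has in darkness.
6. Compare the illuminated ciliary group with the illuminated parent. Light alone does not shift fate in these organoids, and this group lets you show that the reduction depends on bPAC.
7. If the illuminated ciliary group is lower than both references, state that activating ciliary bPAC is sufficient to reduce ventral progenitors.

Your labmate's result cannot overturn that sentence. If the cytosolic line loses ventral cells too, it is another way to produce the effect, and yours still works. If it stays ventral, your comparisons are equally valid. Start the differentiation with the three groups you have chosen.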